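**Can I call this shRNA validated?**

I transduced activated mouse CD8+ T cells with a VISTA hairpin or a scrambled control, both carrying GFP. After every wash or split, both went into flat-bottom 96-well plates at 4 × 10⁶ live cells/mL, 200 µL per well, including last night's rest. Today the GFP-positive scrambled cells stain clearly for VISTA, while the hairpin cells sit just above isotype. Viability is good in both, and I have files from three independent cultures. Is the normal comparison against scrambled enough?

**Best answer**

Yes, compare the hairpin with scrambled within each culture and report the reduction as knockdown.

The time to distrust this comparison is when the cells have been thinned out before staining. Mouse CD8+ blasts can raise VISTA and keep it for at least three days in crowded wells, but it disappears within a day of reseeding below roughly 3 × 10⁶/mL. After a routine split, even scrambled cells can look negative, and people tend to blame activation. That cutoff comes from a single laboratory and is approximate. However, both of your groups went back at 4 × 10⁶/mL every time, and your positive scrambled cells confirm that the protein stayed on. You have no reason to change the culture or repeat it.

Analyze the files in the standard way:

1. Gate on live, single, CD8+, GFP-positive cells, applying the same gates to both groups. This keeps untransduced cells from obscuring the effect.
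2. Export the median VISTA fluorescence for each sample, and subtract the median of its matching isotype control.
3. For each culture, calculate percent knockdown as 100 × (1 − corrected hairpin signal / corrected scrambled signal). Pair only samples acquired with the same instrument settings.
4. Look at the histograms to see whether the whole population has shifted or a positive subset remains, since a median can hide that subset.
5. Report all three values with their mean and spread, and show a representative overlay. The independent culture is your replicate, so average any duplicate wells first.

Include the plate format, seeding concentration and time of staining in your methods so that others can reproduce the result. If the three cultures agree, you can state that this hairpin lowers surface VISTA and move on to the experiment you made it for.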